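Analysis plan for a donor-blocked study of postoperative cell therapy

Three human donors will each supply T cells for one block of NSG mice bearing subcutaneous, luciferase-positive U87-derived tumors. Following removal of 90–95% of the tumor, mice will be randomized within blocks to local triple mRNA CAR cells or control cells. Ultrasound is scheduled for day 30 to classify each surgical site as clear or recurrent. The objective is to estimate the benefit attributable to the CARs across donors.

**Endpoint choice.** Day-30 ultrasound status will be secondary. Unexpanded T cells lacking a CAR clear most or all tumors in this model by about that time, leaving almost no margin for improvement. The clearance is real, so a different instrument will not remove it, and it occurs with more than one donor.

**Treatment.** Each block will contain CAR, mock and irrelevant-CAR cells from its own donor. All will be activated and expanded for about five days, with mRNA delivered one day before use. Injections will take place at surgery (day 0) and on day 5. Planning will assume that roughly half of expanded controls still achieve remission.

**Primary analysis.** Bioluminescence will be acquired repeatedly from day 2 through day 8. On this regimen, triple-CAR cells shrink tumors during that interval, whereas control regression starts around its end. Log signal will be modeled by treatment, day, their interaction and donor block, accounting for repeated measurements of each mouse.

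**Follow-up and reporting.** Imaging will continue to capture relapses, delayed responses and any lasting advantage. The principal efficacy conclusion will rest on the early within-donor contrasts between CAR cells and both controls.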